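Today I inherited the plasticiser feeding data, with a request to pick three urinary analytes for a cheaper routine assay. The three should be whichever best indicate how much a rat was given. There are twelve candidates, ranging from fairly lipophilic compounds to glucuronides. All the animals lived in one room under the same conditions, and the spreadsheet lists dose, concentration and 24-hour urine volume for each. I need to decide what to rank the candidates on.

If I convert everything to daily amounts, I could weaken most of the dose correlations and shortlist the wrong three. These collections probably average out much dilution already, and volume carries collection error. Even the glucuronides might gain mere hundredths in R², or lose, so I can't assume dilution drives their scatter.

That expectation rests on little evidence, so I'll fit both concentration and concentration times volume against dose, bootstrapping rats within dose groups for each R² difference. Each candidate gets ranked on concentration unless amount convincingly wins.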